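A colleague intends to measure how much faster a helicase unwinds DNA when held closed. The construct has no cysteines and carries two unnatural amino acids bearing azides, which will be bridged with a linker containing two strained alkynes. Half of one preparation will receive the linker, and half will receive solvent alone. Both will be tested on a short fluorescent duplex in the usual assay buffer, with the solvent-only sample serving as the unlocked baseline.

Compare the two halves at the same limiting enzyme concentration, keeping the solvent-only sample as the baseline. That is the right control for this construct.

An untreated helicase becomes a misleading control when it can lock without the reagent. Geobacillus stearothermophilus PcrA N187C/L409C does so because its neighboring cysteines spontaneously form a disulfide. It drives amplification even in 10 mM dithiothreitol (DTT), and more than roughly 50 mM is needed to inhibit it. For that enzyme, a reviewer should request a DTT titration alongside a chemically crosslinked sample.

This protein, however, contains no cysteines and cannot make a disulfide. Its lock comes from click chemistry, and the two azides remain unjoined until the linker is supplied. A DTT series would have no hidden bond to release, and it would add nothing to the interpretation. Drawing both samples from one preparation also takes care of batch differences.

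The plan is approved as written. Run it in the usual buffer and report the clicked rate divided by the solvent-only rate.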